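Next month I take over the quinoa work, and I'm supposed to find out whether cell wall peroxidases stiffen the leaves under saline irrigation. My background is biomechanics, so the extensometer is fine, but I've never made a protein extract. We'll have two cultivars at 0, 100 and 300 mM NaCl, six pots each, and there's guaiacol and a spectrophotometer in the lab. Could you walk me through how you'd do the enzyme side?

I'd extract soluble and ionically bound wall peroxidases separately, then assay both with guaiacol. Practise on spare leaves first, and keep extracts on ice.

1. Harvest leaves of the same developmental age, ideally still expanding. Use one half for extensometry and freeze the other in liquid nitrogen, without the midrib. Store at -80°C, and measure dry matter on matching tissue.

2. Grind 200 mg frozen, add 2 mL cold 50 mM sodium acetate, pH 5.5, and spin at 12,000 g for 15 minutes at 4°C. Keep the supernatant as the soluble fraction.

3. Resuspend and spin the pellet three or four times in that buffer, until the washes have negligible activity. This prevents soluble enzyme being counted as wall enzyme.

4. Mix the pellet with 1 mL buffer containing 1 M NaCl for an hour in the cold, then spin. This supernatant is your ionically bound wall fraction.

5. Assay the same day at 25°C. Add 50 µL extract to 950 µL buffer containing 20 mM guaiacol and 5 mM freshly diluted hydrogen peroxide. Follow absorbance at 470 nm for two minutes, in duplicate, with boiled extract and no-peroxide controls. Halving the extract should halve the rate. If it doesn't, dilute.

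6. Divide the initial slope per minute by 26.6 to get µmol product per minute in that 1 mL assay, with a 1 cm path. Multiply by 20 for the whole wall extract, or 40 for the soluble one, and by any dilution.

Express activity per dry mass of the final pellet, washed with water and ethanol, because salinity changes both succulence and leaf salt content. Treat pots as replicates, spread treatments across extraction days, and test cultivar, salt and their interaction.

If the salt-extracted pellet still browns strongly in assay mix after rinsing, a cellulase and pectinase digest can release that tightly bound activity. Guaiacol measures enzyme capacity, so a correlation with stiffness would need backing with evidence of cross-linking, such as wall diferulates, which quinoa has.

Assaying everything in one buffer also hides any direct effect of salt on existing enzyme. That may not matter for your peroxidases, but if leaves stiffen while activities stay alike, desalt some control wall extract and assay it with 0, 100 and 300 mM NaCl at the same pH.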